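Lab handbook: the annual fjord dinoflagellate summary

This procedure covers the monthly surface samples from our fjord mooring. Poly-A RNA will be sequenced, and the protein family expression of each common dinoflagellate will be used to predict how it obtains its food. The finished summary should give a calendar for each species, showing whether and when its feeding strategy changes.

1. Build each calendar twice, changing only the binning database and ensuring both contain the species. Some North Sea dinoflagellate calls depend on the reference, so a single fjord calendar could mislead.
2. Compare samples classifiable both ways. Show both calls when they clash, because the comparison cannot settle which is correct.
3. Look for conflicts with summed photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy expression, since agreement does not prove accuracy.
4. Mark a change as predicted only if both calendars contain it and the pathways fit. Mark other apparent changes unresolved.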